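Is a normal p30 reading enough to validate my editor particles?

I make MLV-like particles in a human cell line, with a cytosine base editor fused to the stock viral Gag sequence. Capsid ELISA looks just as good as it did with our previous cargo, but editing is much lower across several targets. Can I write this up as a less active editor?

Not yet. Helper Gag-Pol produces capsid whether or not any editor gets aboard, so p30 cannot establish loading. Your editor is made in one piece with Gag, and Gag's native codons can throttle its supply. A faster previous cargo might have tolerated that shortage.

The key control is a second fusion plasmid whose Gag is codon-optimized for human cells. It should encode exactly the same protein, with all other segments and the helper left as they are. Package both on the same day and add a Cas9 ELISA.

Estimate particles as 0.2 × p30 molecules / 1,800, assuming that 20% of p30 is in particles and each contains 1,800 copies. Divide editor molecules by that count to estimate loading. Follow dose curves with a matched-dose comparison at each target.

Higher loading and editing together mean that you were underrating the editor. If loading doesn't move, inspect fusion expression and vary the helper ratio. If loading alone improves, look at guides, release, repair and catalysis. Recoding can give around twice as much AncBE4max, but other cargoes need their own check.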